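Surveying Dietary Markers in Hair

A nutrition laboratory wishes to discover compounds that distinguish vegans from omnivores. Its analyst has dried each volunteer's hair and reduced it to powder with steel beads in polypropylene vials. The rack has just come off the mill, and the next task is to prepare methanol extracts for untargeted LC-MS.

Before adding methanol, tip the dry powder into a clean, tared tube, leaving the beads and clinging residue behind. Weigh it, extract it, and report each intensity divided by that mass. Extraction in the original vial appears economical, but beads abrade even reinforced plastic, and solvent then releases contaminants that can suppress dietary markers. A balance accounts for missing powder, while blank filtering cannot restore missing signal. The size of the benefit is not well established, so compare the background of milled blanks prepared with and without a transfer.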